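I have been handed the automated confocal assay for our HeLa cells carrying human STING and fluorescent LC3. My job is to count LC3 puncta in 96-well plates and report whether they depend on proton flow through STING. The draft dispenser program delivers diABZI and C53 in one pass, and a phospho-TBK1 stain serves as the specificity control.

I should dispense C53 in a second pass, once STING is at the Golgi but LC3 is still diffuse. One pass risks parking STING in pre-Golgi puncta that keep activating TBK1, so my control would look fine even if misplaced STING explained the missing LC3 spots. I'll set the delay from a pilot plate, taking the peak of GM130-overlapping over total STING intensity. Then I'll image Golgi arrival and departure with the drug present. Since labs disagree about this trapping, I'll keep some one-pass wells and look for myself.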